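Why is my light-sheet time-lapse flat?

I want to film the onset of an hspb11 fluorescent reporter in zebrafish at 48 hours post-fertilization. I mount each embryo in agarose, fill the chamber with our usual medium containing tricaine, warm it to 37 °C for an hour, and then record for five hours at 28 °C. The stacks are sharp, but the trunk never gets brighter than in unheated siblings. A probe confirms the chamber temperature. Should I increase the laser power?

Best answer: Leave the laser alone and do the heating before you mount. This reporter seems to respond to the extra muscle activity that warmth provokes. Your chamber medium suppresses that activity, and tricaine during the warm hour alone is enough to erase the response.

Give the embryos their hour at 37 °C in a dish of anesthetic-free medium, checking that they twitch more. Return them to 28 °C, and anesthetize and mount them just before imaging. The increase should be clear 4–5 hours after heating. To capture its onset, mount a fresh batch at each time point.

To check the diagnosis, prepare heated and unheated dishes, each with and without tricaine for that hour, at 20–30 embryos per dish. Divide mean heated trunk fluorescence by the unheated mean from the same medium. You should get more than one without the drug and about one with it.

The evidence comes from one line, anesthetic and heating regimen, so confirm with an independent means of paralysis before making claims about mechanism.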